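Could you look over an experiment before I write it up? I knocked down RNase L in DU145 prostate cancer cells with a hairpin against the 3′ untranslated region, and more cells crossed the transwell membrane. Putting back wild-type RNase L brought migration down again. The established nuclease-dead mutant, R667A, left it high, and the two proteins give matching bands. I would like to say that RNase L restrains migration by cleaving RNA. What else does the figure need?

Data like yours arise either when cleavage restrains migration or when R667A also disturbs another function, such as partner binding. Matching bands fit both explanations, and a second nuclease-site mutant might repeat the defect.

Your priority is therefore Y312A, which disables the enzyme from another domain by changing one contact with its activator, 2-5A. Such a mutant can rescue where R667A fails. K240N/K274N is optional, but it may disturb more than activator binding. Also include residues 1–335, which keep the interaction domain whole and lack the nuclease.

Express these at matched levels in your knockdown. Assay ribosomal RNA cleavage after 2-5A transfection in cells without endogenous activity, and ideally in yours, then tabulate cleavage against migration.

If any verified inactive variant lowers migration like wild type, cleavage is probably dispensable. If none does, your claim gains plausibility without being proved.

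Evidence for cleavage-independent migration control is thin, so check Y312A for residual cleavage and try the fragment in knockout cells. Use co-immunoprecipitation before blaming lost binding. For now, write that R667A did not rescue and catalytic dependence is unresolved.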